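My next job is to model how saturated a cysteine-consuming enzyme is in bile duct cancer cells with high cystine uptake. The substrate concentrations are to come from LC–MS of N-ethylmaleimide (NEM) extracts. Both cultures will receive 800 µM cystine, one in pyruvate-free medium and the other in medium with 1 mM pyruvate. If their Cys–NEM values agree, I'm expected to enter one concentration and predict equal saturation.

Only one medium contains pyruvate. In these cells it binds cysteine as 2MTDC, an adduct that NEM extraction depletes. Cys–NEM reports chemically available cysteine, whereas my model needs free cysteine, which could be lower despite equal readings.

I'll request matched pyruvate, keeping NEM. Failing that, I need 2MTDC and triose phosphates from parallel wells extracted in plain 80% methanol. Cysteine's irreversible triose phosphate conjugates would be supporting evidence only, since they give no concentration. Until I know how much cysteine is bound, I won't predict equal saturation.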